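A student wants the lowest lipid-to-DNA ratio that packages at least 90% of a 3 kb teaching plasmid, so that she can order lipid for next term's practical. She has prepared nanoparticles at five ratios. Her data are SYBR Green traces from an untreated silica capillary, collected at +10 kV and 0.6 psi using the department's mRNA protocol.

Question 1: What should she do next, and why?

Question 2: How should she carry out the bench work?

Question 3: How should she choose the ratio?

**Answer 1.** She should remeasure all five preparations with electroosmotic flow suppressed and polarity reversed, starting at −10 kV and 0.6 psi. This brings free plasmid out well ahead of the particles. The departmental protocol resolves mRNA, but plasmid and stained particles arrive together. Calling their shared peak particles would make too little lipid seem sufficient, while calling it free DNA would make good preparations fail.

**Answer 2.** She rinses a 50 µm capillary (40 cm total, 30 cm effective length) with dynamic neutral coating for a minute, skipping NaOH. She fills it with 25 mM Tris, pH 8.0, containing SYBR Green diluted 1:10,000. Each sample receives 10% by volume of 1:100 dye before a 10-second injection at 1 psi.

She applies −10 kV with 0.6 psi forward pressure and records 520 nm emission under 488 nm excitation. Free DNA is expected near 2–3 minutes and particles near 4–7.5 minutes. Poor spacing calls for a different voltage-to-pressure ratio.

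To identify the early peak, she adds known amounts of plasmid and looks for proportional growth. She also exposes unstained aliquots to 10–50% propanol for ten minutes at room temperature, then stains and runs them. Signal should move into the early peak, and a propanol level on the release plateau provides her total DNA measurement.

**Answer 3.** She converts early peak areas from intact and disrupted aliquots to concentrations using matrix-matched plasmid standards, correcting for dilution. Then she calculates:

Percent packaged = 100 × (1 − free concentration / total concentration).

She picks the lowest ratio that reliably reaches 90%. Using fractions of total fluorescence would understate packaging, because enclosed DNA is shielded.

The method rests on narrow evidence, and its early peak may include external DNA–lipid complexes. Before ordering, she should check recovery and linearity and confirm that 10% free DNA is comfortably measurable.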